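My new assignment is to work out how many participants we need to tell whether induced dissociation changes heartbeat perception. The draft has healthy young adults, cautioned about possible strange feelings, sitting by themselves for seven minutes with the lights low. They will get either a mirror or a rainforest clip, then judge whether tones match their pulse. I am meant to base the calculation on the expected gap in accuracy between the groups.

The rainforest clip, watched alone with the lights low, is what catches my eye. That raises depersonalization/derealization in average and high trait dissociators, so any accuracy gap caused by dissociation could shrink, leaving my sample too small. Reading a factual article doesn't detectably raise it. Absorption is another matter: video increases it at all trait levels, and reading still does in average and high dissociators. I'll size the study for mirror versus article under matched conditions, with both states rated separately before and after in each group.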